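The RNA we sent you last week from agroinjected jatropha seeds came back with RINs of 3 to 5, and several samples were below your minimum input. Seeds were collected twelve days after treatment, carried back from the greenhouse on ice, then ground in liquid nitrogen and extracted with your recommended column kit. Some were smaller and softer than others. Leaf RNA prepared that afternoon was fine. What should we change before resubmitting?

The first thing I'd change is which seeds you extract. The small, soft ones were probably aborting after injection, and no kit will recover intact RNA from dying tissue. Your good leaf RNA argues against contaminated reagents, though it doesn't show that the kit copes with seeds.

If you have notes or photos, check whether the softest seeds gave the worst results. Then I'd make these changes, in order of importance:

- Cut each seed open and keep only those with firm, white, filling endosperm. Match them for age, extract them individually and record losses by treatment. If few are healthy at twelve days, sample at four to seven days or inject older fruit with less volume.
- Dissect in the greenhouse, remove the coat and freeze each kernel in liquid nitrogen within a minute or two. Store at −80 °C, and don't let the powder thaw before it meets lysis buffer.
- Load only 30 to 50 mg per column, because oil and polysaccharides reduce recovery. Use fresh reducing agent, spin the lysate and take the liquid beneath the fat layer. Treat with DNase and elute in about 30 µL.

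Before redoing the whole set, extract three untreated, three firm injected and three soft injected seeds, all frozen on the spot. If only the soft ones fail, selection solves it. If all the injected ones fail, the treatment needs to be gentler, and buffer-only injections will separate wounding from a bacterial effect. If everything passes, the trip on ice was the likely problem. If even untreated seeds fail, switch to CTAB with PVP, chloroform extraction and lithium chloride precipitation.

Aim for a RIN of at least 7 and A260/280 near 2.0, and check the amount against our minimum by fluorometry. Send us the pilot traces first, since bacterial rRNA can lower the score of intact RNA. If the original samples are irreplaceable, those with enough material may suit rRNA-depleted libraries or short-amplicon qPCR, but dying seeds will still skew expression.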